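Fixed, dried cells can appear to shrink during synchrotron X-ray fluorescence mapping at 5 keV. If you map the cell outline at that energy before mapping a heavy label at 14–15 keV, you risk recording the label in a contracted cell. Surface label could then look internal on the overlay, and aligning on a substrate marker cannot correct that.

This apparent shrinkage occurs in glutaraldehyde-fixed, hexamethyldisilazane-dried HeLa cells on sapphire, even after overnight vacuum desiccation, with a roughly 2 µm beam, 1 µm steps and 1 s dwell. Its size is not established, nor is whether it extends to other preparations or higher energies. Results differ between labs, so check your own setup.

One possible but untested explanation is radiation damage, since the same photon exposure deposits roughly ten times more dose at 5 keV than at 15 keV. Alternatively, cells may lose moisture on the stage regardless of the beam.

Record the label first, since this costs little and captures its position before any 5 keV exposure. This order gives usable maps, though it has not been shown to outperform the reverse.

Map the label at 14 keV for lead or 15 keV for krypton, then map sulfur at 5 keV for the outline. The outline can still contract, making internal label look closer to the surface. As untested precautions, use the shortest dwell that gives a clear edge and photograph each cell on the stage before and after mapping. If its size changes, distrust the overlay near the edge.

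To separate beam effects from drying, map three spare cells twice at 5 keV and three at 14–15 keV for equally long, using working settings. Leave three neighbours unexposed. Compare before-and-after photographs taken on the stage, and the repeated sulfur outlines. If nothing changes beyond measurement scatter, either order works. If mainly 5 keV cells shrink, keep that scan last and shorten it. If both exposed groups shrink, shorten both scans and retest. If unexposed cells also shrink, equilibrate samples on the stage and retest.

Direct overlay remains valid for elements recorded in the same scan, and aligning on a marker is right when maps differ only by a rigid shift. If one scan shows both label and outline, as 10 keV does for barium and iodine labels, use that scan alone. Its signals stay aligned, although the cell could still change size. If you need both energies, scan at 5 keV last unless your check shows that the cells keep their size.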